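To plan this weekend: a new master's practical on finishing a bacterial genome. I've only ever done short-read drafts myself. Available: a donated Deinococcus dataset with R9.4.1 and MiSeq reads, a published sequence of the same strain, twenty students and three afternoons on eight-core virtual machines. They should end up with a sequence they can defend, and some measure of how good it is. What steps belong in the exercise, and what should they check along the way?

I'll build it around long-read assembly followed by short-read polishing, with students scoring every stage. This weekend I need to run it all on one VM, subsample to about 60x per platform, identify the basecaller model and save checkpoint files.

Afternoon one covers NanoPlot, Filtlong, fastp and Flye. Students check circularity and depth in Bandage. If it's D. radiodurans R1, they should find two chromosomes and two plasmids, totalling about 3.3 Mb. I'll precompute a Unicycler hybrid assembly in case anything goes missing.

Afternoon two is reorientation with Dnaapler, then Medaka with the matching R9 model, Polypolish and Pypolca in careful mode. R9 leaves homopolymer indels that break genes, so a closed circle still needs polishing. After each step they record the changes made and Merqury QV, aiming above Q50, or ten errors per megabase. That estimate reuses the polishing reads and suffers where high GC thins MiSeq coverage. On the Unicycler assembly, expect Medaka to lower QV sharply but often leave fewer errors after short-read polishing, probably because it fixes repeats. Its new indels can survive in thinly covered regions, so anyone using that assembly should compare final sequences with and without Medaka.

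Afternoon three is the defence. They map both read sets back, look for gaps and clipped reads, run BUSCO for completeness and compare with the published sequence using dnadiff. Lab stocks diverge and older references contain errors, so they should judge several disagreements in IGV. Each pair hands in a FASTA, their scores by stage and a list of unresolved positions.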